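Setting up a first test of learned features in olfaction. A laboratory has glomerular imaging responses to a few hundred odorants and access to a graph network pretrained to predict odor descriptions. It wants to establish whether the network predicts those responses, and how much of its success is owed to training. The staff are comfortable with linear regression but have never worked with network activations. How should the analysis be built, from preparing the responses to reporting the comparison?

Treat the activations as predictors in ridge regression, and compare the pretrained network with untrained copies of itself.

- Prepare an odorant by glomerulus matrix of blank-subtracted ΔF/F, averaged over a fixed response window and repeats. Use split-half reliability to select glomeruli and estimate noise ceilings.
- Run each molecule through the network in evaluation mode, using its own preprocessing. Save the vector just after pooling across atoms, giving one row of predictors per odorant. Reproduce a documented example first.
- Repeat with 10 to 20 freshly initialized copies, checking that their features vary across molecules and aren't saturated. Use the default initialization, since shuffling trained weights may lose input information and exaggerate the benefit of training. Add a baseline of RDKit descriptors or Morgan fingerprints.
- Fit every feature set on the same five or ten folds of odorants. Standardize and tune each model's penalty within the training folds. Keep all repeats and concentrations of an odorant together, and hold out chemical families as a harder test.
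- Report held-out correlations for all models alongside the ceiling, using permuted odorant labels to establish chance.

The benefit of training is the pretrained score minus the mean untrained score. Show it per animal, with an interval from resampling animals and odorants. Expect the untrained networks to do respectably, since random graph features already capture some chemistry.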